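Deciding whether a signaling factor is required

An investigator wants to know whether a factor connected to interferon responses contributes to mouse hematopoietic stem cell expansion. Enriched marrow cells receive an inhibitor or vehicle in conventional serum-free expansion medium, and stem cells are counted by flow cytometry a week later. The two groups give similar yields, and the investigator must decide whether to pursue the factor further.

Conventional serum-free media usually contain albumin and promote both differentiation and inflammatory cytokine production. These cytokines may replace basal interferon signaling, leaving a real dependence invisible even when the dose is increased.

Before dismissing the factor, repeat the inhibition in low-inflammation polyvinyl alcohol medium alongside the original, using matched donors. Express absolute stem cell yield as a fraction of each medium's own vehicle control. A consistently smaller fraction in polyvinyl alcohol means the original assay understated the effect. Because drug binding by albumin could also explain this, compare target engagement before assigning a cause.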